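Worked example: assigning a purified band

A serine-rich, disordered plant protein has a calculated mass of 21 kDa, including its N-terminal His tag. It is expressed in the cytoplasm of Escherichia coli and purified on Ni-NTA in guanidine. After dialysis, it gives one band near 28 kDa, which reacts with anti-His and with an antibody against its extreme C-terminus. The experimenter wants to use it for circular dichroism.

Accept the band as the intended protein and proceed to spectroscopy. Slow migration can conceal truncation when yeast secretes a disordered chain, because O-linked sugars added during export can outweigh the length removed by proteases. This protein was made in bacterial cytoplasm, where secretory glycosylation does not occur, and the antibodies account for both ends. Disordered proteins commonly run somewhat high because they bind SDS poorly. Exchange the sample into a buffer with low far-ultraviolet absorbance, measure its concentration, and use the calculated 21 kDa for molar conversions.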